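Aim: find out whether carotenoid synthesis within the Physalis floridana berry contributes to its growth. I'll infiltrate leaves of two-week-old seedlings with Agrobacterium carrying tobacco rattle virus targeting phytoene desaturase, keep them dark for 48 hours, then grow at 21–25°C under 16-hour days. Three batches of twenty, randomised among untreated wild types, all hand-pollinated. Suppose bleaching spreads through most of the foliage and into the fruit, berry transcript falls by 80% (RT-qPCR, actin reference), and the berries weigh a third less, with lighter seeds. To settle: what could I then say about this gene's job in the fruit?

The obvious reading is that the berry needs its own carotenoid synthesis to grow, since the transcript falls by 80% and both fruit and seeds are lighter. Replication, randomisation and hand pollination would make the weight difference believable.

But the silencing is systemic, and most of the foliage is bleached too. Without coloured carotenoids, chloroplasts suffer photo-oxidative damage, and white leaf tissue fixes very little carbon. Berries and seeds grow largely on sugar imported from leaves, with a smaller contribution from the green calyx and the fruit itself. Could that account for a third of the weight? A few white patches probably couldn't, but losing most of the working canopy through fruit filling easily could. It would give smaller berries and lighter seeds even if the gene did nothing for growth within the fruit. Viral infection may push the same way, and the untreated plants carry neither burden.

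The RT-qPCR only confirms that silencing reached the berry, and more batches would repeat the same confound. An empty-vector or GFP-fragment control would account for infection, but those plants would stay green, leaving the larger problem untouched.

I need to separate the fruit from the canopy. I could infiltrate pedicels or very young fruit on green plants, compare them with control-vector fruit treated identically, and confirm that the leaves remain unsilenced. Stable RNAi under a fruit-specific promoter active early in development would be cleaner. Smaller berries beneath healthy foliage would then support a local role.

As designed, the experiment would show that whole-plant treatment with the silencing virus reduces berry and seed weight, quite plausibly through carbon shortage. It would not tell me whether phytoene desaturase within the fruit contributes to growth, so I'll switch to fruit-restricted silencing.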